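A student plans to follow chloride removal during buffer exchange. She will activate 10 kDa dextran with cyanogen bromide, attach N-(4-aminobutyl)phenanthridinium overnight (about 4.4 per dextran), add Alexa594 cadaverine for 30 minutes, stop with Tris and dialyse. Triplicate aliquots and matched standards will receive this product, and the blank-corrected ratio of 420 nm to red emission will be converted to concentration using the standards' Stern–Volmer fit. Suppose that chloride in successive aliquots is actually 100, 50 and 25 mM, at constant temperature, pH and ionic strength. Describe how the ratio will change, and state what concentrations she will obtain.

The ratio of 420 nm to red emission will rise with each successive aliquot, and she will obtain approximately 100, 50 and 25 mM, within the scatter of her triplicates.

Chloride quenches the blue phenanthridinium fluorescence by collision, whereas Alexa594 is essentially insensitive to it. Removing chloride therefore brightens the blue signal against a steady red reference, and taking the ratio cancels differences in the amount of probe added.

The ratio follows R = R0/(1 + K[Cl⁻]), where R0 is the chloride-free ratio and K is the conjugate's Stern–Volmer constant. With K in M⁻¹, the three readings will be R0/(1 + 0.100K), R0/(1 + 0.050K) and R0/(1 + 0.025K). Each halving of chloride thus raises the ratio by less than twofold. She recovers the concentrations from [Cl⁻] = (R0/R − 1)/K.

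One might wonder whether attachment to dextran, with about 4.4 indicators per chain and a briefer Alexa594 coupling, distorts the result. Tethering can lower K, and the relative amounts of the two dyes affect R0. However, samples and standards receive the same dialysed product, so both effects are already built into her fit. With temperature, pH and ionic strength also matched, the calibration applies directly, and she will correctly see chloride halve at each step.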